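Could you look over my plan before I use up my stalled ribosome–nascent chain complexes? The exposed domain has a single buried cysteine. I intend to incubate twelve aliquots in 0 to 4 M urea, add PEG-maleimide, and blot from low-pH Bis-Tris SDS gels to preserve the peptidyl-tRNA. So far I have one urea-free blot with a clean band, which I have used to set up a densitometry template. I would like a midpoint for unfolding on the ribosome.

Set that template aside until you know where the band runs at every concentration. Peptidyl-tRNA can retain an effect of urea even in SDS, travelling further in the middle of the series. Your template could then clip it, and the dip could pass for degradation or a folding transition.

Spend your first aliquots on a titration with no PEG-maleimide. Split each after incubation, treat one half with RNase A, and run the halves together. If the intact species dips while the digested chains line up, the movement comes with the tRNA. Should the digests also vary, look into incomplete digestion, proteolysis or a distorted gel. This behaviour is documented for just one protein system, so let your own blot define its size and range.

Next, equilibrate for at least two hours at 10 °C, label with 2 mM PEG-maleimide for ten minutes, and quench with excess DTT. Box each band where it actually lies. Take the midpoint from labelled/(labelled + unlabelled), fixing the denaturant dependence at the isolated domain's value. Omit points above about 3 M unless you confirm that the ribosomes survive.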